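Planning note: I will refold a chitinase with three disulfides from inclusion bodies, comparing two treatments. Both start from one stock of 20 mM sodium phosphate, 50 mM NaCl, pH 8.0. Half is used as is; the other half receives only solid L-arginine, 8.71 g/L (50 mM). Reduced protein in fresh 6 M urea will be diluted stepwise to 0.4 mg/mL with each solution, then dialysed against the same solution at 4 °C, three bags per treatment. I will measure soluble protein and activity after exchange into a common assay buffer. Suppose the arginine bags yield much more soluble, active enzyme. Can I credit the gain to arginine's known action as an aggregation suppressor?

Crediting arginine's action requires that the two treatments be otherwise comparable. Protein concentration and urea carryover are matched, fresh urea limits carbamylation, and exchange into a common buffer removes direct effects on the assay. Three bags per treatment can reveal a large gain.

The solid itself needs closer attention. A mass of 8.71 g for 50 mmol corresponds to 174.2 g/mol, which is the free base, and no pH adjustment follows. At pH 8.0, about nine tenths of the phosphate is already dibasic, leaving only around 2 mM able to donate a proton. That protonates about 2 mM of the 50 mM arginine. With an alpha-amino pKa near 9.0, the resulting pH is approximately 9.0 + log(48/2), or 10.4, and somewhat higher in the cold. Dialysis against the same solution maintains the difference.

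A shift of more than two units matters greatly for a protein with three disulfides. Cysteine thiols, with pKa values near 8.5, go from mostly protonated to almost entirely thiolate, accelerating oxidation and the reshuffling of incorrect pairs. The protein also becomes more negatively charged, which can itself suppress aggregation. Either change could greatly increase soluble, active yield. By comparison, 50 mM arginine is a modest dose, since refolding usually employs about 0.4 to 1 M.

The gain therefore cannot be credited to aggregation suppression by arginine, as there is a serious risk that it comes mainly from alkalinity. The arginine solution should be titrated back to pH 8.0 with HCl, with both solutions matched at 4 °C, and the control given about 45 mM extra NaCl to match the added ionic strength. A gain that persists can then reasonably be attributed to arginine.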